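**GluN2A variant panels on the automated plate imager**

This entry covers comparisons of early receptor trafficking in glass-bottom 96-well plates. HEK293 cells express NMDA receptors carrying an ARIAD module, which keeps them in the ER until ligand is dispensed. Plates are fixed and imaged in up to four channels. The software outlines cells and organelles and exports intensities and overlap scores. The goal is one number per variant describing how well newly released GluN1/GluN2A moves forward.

Use surface staining at 60 minutes as the score. Expect the software's GM130 overlap score to stay flat, because GluN1/GluN2A gets to the surface without measurably building up in the cis-Golgi. Imaging more wells will not make that score a useful measure of export.

1. Cotransfect ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2. The tags belong on GluN1 because tagged GluN2A can escape without ligand.
2. Reserve untreated wells for each variant and ligand-treated wells with tagged GluN1-1a alone. Both should be essentially blank at the surface, so they expose leakage or unwanted staining.
3. Run a pilot plate, since evidence for the flat curve is limited and reports vary. Stain wild type for surface receptor at 0, 30, 60 and 120 minutes to confirm timing.
4. In separate, permeabilized pilot wells, calculate mean green intensity inside the GM130 mask divided by that outside it. Include GluN1/GluN3A at 0 and 30 minutes, because it does collect there. If its ratio rises while GluN1/GluN2A stays flat yet reaches the surface, release worked and surface scoring is appropriate.
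5. About 24 hours after transfecting the panel, dispense 1 µM ligand and wait 60 minutes to allow robust delivery.
6. Fix in 4% paraformaldehyde for seven minutes. Apply anti-mNeonGreen and a spectrally distinct secondary, then refix. Keep detergent out of the plate washer so that antibodies reach only external tags.
7. Divide each whole cell's background-subtracted antibody signal by its native mNeonGreen signal to correct for expression. Normalize to released wild type, collecting at least 50 cells per condition across independent transfections.
8. Analyze log values with variant and ligand as factors to separate release from baseline differences.
9. Compare deficits with steady-state surface levels, since agreement supports an early defect. Add an antibody-uptake assay where internalization might differ, because surface signal reflects more than ER exit.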